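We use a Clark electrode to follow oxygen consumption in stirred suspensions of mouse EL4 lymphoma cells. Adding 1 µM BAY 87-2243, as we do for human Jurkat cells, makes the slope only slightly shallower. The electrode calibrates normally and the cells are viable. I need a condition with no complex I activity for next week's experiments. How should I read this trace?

That slope reflects energy demand, which partly inhibited mitochondria can still meet. Mouse cells may require roughly twentyfold more of this compound, though evidence is limited, so titrate yours.

Uncouple with optimised FCCP to expose full capacity, testing inhibitor doses through at least 20 µM alongside vehicle runs. End each run with rotenone and antimycin A, and subtract that slope. Use the lowest dose leaving virtually no uncoupled respiration.

A high dose can still be specific. Check that it leaves matched complex I knockouts growing normally for 72 hours with pyruvate and uridine.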